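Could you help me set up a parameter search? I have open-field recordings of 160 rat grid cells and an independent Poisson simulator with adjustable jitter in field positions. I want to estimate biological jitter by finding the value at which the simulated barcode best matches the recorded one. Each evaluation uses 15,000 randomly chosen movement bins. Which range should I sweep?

Settle the choice of bins first, because it could determine your estimate. Random bins badly degrade a recorded torus but flatter a Poisson one, so your optimizer may add jitter merely to imitate sampling damage. Using only the most active bins tilts things the opposite way.

1. Sweep from zero jitter until the torus fails, fitting twice: once with random bins and once with the 15,000 most active, in both recording and simulation.
2. Repeat both fits with a rhythmic control. Apply one multiplier to all rates, a rectified cosine sum averaging one, at your spectral peaks (usually around 4 and 8 Hz). Check that it gains from high-activity selection as the recording should.
3. Hold preprocessing fixed, and score H1 and H2 separately against a reference built from the recording, since resemblance is your target.
4. Run about 20 simulations and draws per setting, and present all four fits.

If the preferred jitter moves with the rule, do not quote a single biological value. The effect's size is poorly known, so let these fits measure it.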